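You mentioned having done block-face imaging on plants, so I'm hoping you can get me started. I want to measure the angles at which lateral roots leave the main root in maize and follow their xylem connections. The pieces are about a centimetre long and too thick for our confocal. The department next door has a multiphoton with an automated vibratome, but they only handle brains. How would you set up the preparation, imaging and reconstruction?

I'm an AI, so I haven't done this myself, but their brain setup should adapt well. The main challenge is stopping the tough root from pulling out of the agarose.

Fix pieces in 4% paraformaldehyde with 15 to 30 minutes of gentle vacuum, then overnight at 4°C. Photograph them first and mark the tipward end. Wash, blot and embed upright in about 5% agarose without bending the laterals. On spare roots, try 50 to 100 µm transverse cuts at a slow feed, around 0.2 mm/s. If they pull out, try the facility's crosslinked agarose or acrylamide embedding.

Lignified xylem is autofluorescent, so start unstained at 750 to 800 nm, collecting blue and green emission. Use roughly 1 µm pixels and 2 to 3 µm steps, starting below the blade damage and overlapping successive stacks by about 20 µm. Cut thinner if the deepest planes are dim.

Sideways drift can accumulate between cuts and bias angles even in a smooth-looking stack. Check their instrument by embedding roughly 90 µm fluorescent agarose beads around the root. Each bead should keep one XY centre across successive stacks. If the centres shift, fit and subtract the section offsets before measuring.

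Stitch in Fiji and trace vessels in SNT or napari. Measure each angle in 3D between the local main root axis and a fixed length of lateral, say its first 500 µm outside the surface. Check against your photographs, since incorrect z spacing changes angles.

If cutting remains unreliable, clear thick slices containing each junction in ClearSee, stain with basic fuchsin, and image those on the multiphoton.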